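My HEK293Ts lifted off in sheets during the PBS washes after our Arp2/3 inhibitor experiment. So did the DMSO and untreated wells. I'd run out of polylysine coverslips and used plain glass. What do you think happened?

The plain glass is almost certainly the cause. HEK293Ts grip uncoated glass poorly and hold on to each other better, so once a wash lifts one edge, the whole sheet peels away. Since the DMSO and untreated wells did the same, there is no reason to blame the inhibitor.

Next time, coat your own coverslips. Cover clean, sterile glass with 0.1 mg/mL poly-D-lysine or poly-L-lysine for 30 to 60 minutes at room temperature, rinse three times with sterile water because free polylysine is toxic, and let it dry. If you have none, fibronectin at 10 µg/mL or collagen I at 50 µg/mL for an hour at 37°C works well. Fibronectin is often better if you want spread cells with lamellipodia, but keep the coating consistent across experiments because it affects actin organization.

Confluence and washing may have made things worse. Plate 24 to 48 hours ahead and aim for 50 to 70% confluence at fixation. Use warm PBS containing calcium and magnesium, since cold or calcium-free washes loosen these cells. Add liquid slowly down the wall and remove it with a pipette rather than the vacuum.

You can also skip washing before fixation altogether. Remove the medium and immediately add warm 4% formaldehyde for 10 to 15 minutes, or add an equal volume of 8% straight to the medium if the cells seem fragile. This is especially useful with a reversible inhibitor such as CK-666, because branched actin can start rebuilding during drug-free washes.

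Before repeating the whole experiment, take a spare coated coverslip through the protocol and check it under the microscope after each step. If cells still lift, seed more sparsely and try fibronectin on top of the polylysine. I wouldn't quantify the patches left from this run, as they are a biased sample of the most adherent cells.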